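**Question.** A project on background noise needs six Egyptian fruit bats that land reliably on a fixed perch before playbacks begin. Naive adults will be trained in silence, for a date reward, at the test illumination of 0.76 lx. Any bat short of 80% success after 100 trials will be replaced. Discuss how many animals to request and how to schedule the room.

**Model answer.** Both depend on the pass rate, and this plan makes passing depend on learning under cue-poor test conditions. Where acquisition needs information that skilled performance can do without, failures reflect the procedure, and each replacement faces the same barrier.

Here the scarce information is probably visual knowledge of the layout. Few or no bats may qualify, so the replacement rule would inflate animal use while discarding capable subjects.

The lighting should change before the numbers do. Bats that might not learn the perch in dim light can use it there after learning it in good light. Request six with a modest reserve, and book two phases with one layout: about 28 lx, then 0.76 lx. Each ends at 80% success on two consecutive days. Keep the second booking flexible, as transfer speed is uncertain, and schedule playbacks after it.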